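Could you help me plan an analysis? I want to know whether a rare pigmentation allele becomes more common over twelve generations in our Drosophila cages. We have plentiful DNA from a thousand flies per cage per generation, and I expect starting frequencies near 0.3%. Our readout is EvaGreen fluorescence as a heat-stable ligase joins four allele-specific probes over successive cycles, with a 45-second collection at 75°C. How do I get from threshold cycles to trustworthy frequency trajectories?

Shorten that 45-second collection before measuring the cages. Ligation appears to continue there, even 5–10°C above the probes' predicted melting temperatures, creating false product that amplifies. As little as ten seconds too many can about triple your limits. If you simply convert today's threshold cycles, an early rise could look flat because it lies beneath the background.

Here is the order I would work in.

First, check the oligos. Each strand needs one shorter probe melting at 65–67°C and a partner at 69–70°C, with the product at least 10°C above them.

Second, even out input by taking the locus to PCR plateau. Add exonuclease I and phosphatase, heat-inactivate, dilute 100- to 400-fold, and set up the ligations cold.

Third, and most importantly, ligate for about 6 seconds at 54°C and collect for the least time that yields stable fluorescence. Try 15 and 30 seconds if your machine allows. Do this before shopping for another enzyme.

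Fourth, melt the product to locate the warmest collection temperature at which it stays double-stranded, then explore one-degree shifts. Slightly too cool can mean much more scatter.

Fifth, give each setting a standard series and about 25 wild-type samples. Fit Ct = a + b × log10(f). Taking m and s as the wild-type mean and standard deviation, your detection limit is 10^((m − 3s − a)/b) and your quantification limit is 10^((m − 10s − a)/b). Pick the lowest. My threefold estimate has not been established across SNPs, so this is your check on it.

Sixth, assay known genomic mixtures. Estimated against true log frequency should have a slope close to one and an intercept close to zero.

Finally, lock the program and calculate f = 10^((Ct − a)/b) for each pool. Fit trends with cages as replicates, treating values under the quantification limit as censored. If anyone alters the timing, determine both limits again.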